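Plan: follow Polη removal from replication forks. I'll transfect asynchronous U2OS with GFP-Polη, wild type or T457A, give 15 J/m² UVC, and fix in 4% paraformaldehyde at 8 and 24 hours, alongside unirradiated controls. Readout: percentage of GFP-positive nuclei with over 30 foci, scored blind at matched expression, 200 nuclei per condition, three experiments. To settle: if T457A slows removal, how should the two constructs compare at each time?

Both constructs should rise well above their unirradiated controls by 8 hours, to similar levels or with T457A slightly ahead. By 24 hours, wild type should have fallen while T457A stays higher.

Foci form mainly in S phase, so unequal S-phase fractions could mimic that gap. However, both constructs enter the same asynchronous line, with endogenous Polη present, matched expression and the same UV dose. A large cell cycle difference would have to come from the mutant itself, most plausibly because it lingers at forks, which is the effect being proposed. The prediction holds: expect similar recruitment at 8 hours and more focus-positive T457A nuclei at 24 hours.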